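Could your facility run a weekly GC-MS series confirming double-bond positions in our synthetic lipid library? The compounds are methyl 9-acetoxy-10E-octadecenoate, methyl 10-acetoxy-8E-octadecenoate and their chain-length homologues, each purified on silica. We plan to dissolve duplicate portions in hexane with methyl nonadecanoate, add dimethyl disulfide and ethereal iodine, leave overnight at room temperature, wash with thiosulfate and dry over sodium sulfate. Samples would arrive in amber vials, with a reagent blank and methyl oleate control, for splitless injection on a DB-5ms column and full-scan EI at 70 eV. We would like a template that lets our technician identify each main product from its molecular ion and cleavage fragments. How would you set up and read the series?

The template would depend on each double bond gaining two methylthio groups and then breaking between them in the source. Methyl oleate should give a molecular ion at m/z 390 with fragments at 173 and 217, and simple addition to your C18 acetates would give 448. The E geometry may slow addition, but overnight incubation should largely cover that. Adducts of this size should also elute from a DB-5ms.

What troubles me is how these particular molecules spend the night. Both have an acetate directly beside the double bond, and they sit for hours with iodine and a large excess of sulfur reagent. Once the alkene forms a bridged sulfonium ion, the neighbouring acetate can attack it and migrate. Acetate can also leave to give an allylic cation, which sulfur can capture at either end before further addition. The main product could therefore be rearranged or carry three methylthio groups, with fragments that no longer mark the original bond.

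Thiosulfate and amber vials cannot undo that chemistry. Methyl oleate has no allylic leaving group, so it could pass every week while the library samples mislead. A technician might also explain away a missing 448 as ordinary acetic acid loss.

The oxygen itself offers a safer handle. Mild basic methanolysis followed by silylation leaves the alkene in place, and the resulting ether cleaves mainly on the side away from the double bond. I calculate m/z 227 for the 9-oxy-10-ene and 271 for the 10-oxy-8-ene, each with a possibly weak molecular ion at 384. Homologues shift by 14 per methylene retained in the ion.

I would run the series with one substitution, using sodium methoxide and trimethylsilylation instead of dimethyl disulfide, and build the template on those ions. Because they locate the alkene only indirectly, I would also confirm its adjacency to the oxygen-bearing carbon once per compound by proton COSY NMR. I am fairly confident that the original method risks misassignment, though unsure which side product would dominate.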